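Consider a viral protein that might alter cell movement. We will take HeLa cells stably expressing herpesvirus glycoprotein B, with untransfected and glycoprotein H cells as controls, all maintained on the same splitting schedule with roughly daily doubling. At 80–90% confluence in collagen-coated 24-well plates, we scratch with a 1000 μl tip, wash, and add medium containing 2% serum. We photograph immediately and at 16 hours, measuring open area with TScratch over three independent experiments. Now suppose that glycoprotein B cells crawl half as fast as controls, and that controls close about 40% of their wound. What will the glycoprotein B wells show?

I'll start with the distances. A 1000 μl tip leaves a gap of very roughly 1 mm, so 40% closure means that each edge advances about 200 μm in 16 hours, or 12 to 13 μm per hour. That is a plausible crawling speed for HeLa on collagen. At half that speed, each edge covers about 100 μm, which is still several cell widths and easily measured. Neither wound comes close to closing, so the controls cannot hit a ceiling and let the slower cells catch up.

My main question is whether division could fill enough of the gap to blur the difference. Daily doubling gives at most about a 1.6-fold increase over 16 hours, and probably somewhat less in 2% serum. That sounds substantial, but most daughters arise well behind the edge, where a monolayer at 80–90% confluence can absorb them by filling spaces and packing more tightly. Those near the edge still have to spread and crawl to cover much ground. The lines also double at about the same rate, so I have no reason to expect a growth difference large enough to mimic or cancel a twofold change in speed within less than one cycle.

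Shared growth could still compress the ratio slightly. If division independently supplied a quarter of control closure, or 10 of the 40 percentage points, glycoprotein B cells would close 10 plus 15, or 25%. To hide the defect, division would have to supply most of the closure, which is unlikely in a short, low-serum assay starting below confluence.

I therefore expect the glycoprotein B wells to close about 20% of their wound, perhaps up to 25%. TScratch should show roughly 75–80% of the original area still open, against about 60% in the untransfected and glycoprotein H wells, and that difference will fairly reflect slower migration.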